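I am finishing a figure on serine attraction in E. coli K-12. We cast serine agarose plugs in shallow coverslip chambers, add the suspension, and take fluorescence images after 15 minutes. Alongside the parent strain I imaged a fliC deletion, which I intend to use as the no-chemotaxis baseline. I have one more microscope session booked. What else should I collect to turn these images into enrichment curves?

Spend that session collecting a baseline from cells that swim. Image the parent around buffer-only plugs and a motile tsr deletion around serine plugs. Neither should accumulate appreciably, and the mutant also accounts for serine consumption.

Expect the fliC profile to show an empty strip followed by a plateau. Filling probably fails to replace the liquid touching the gel, and only swimmers cross that liquid quickly. As the fliC count approaches zero, your proposed enrichment grows without limit, whatever serine does. Mixing the suspension better will not help.

1. Keep the 15-minute timing, and photograph opposite sides of about four plugs per condition.
2. Set zero at the actual agarose edge, since the first cells may lie farther out.
3. Measure background-subtracted signal in strips of 10 µm or less.
4. Scale each curve to its far plateau, then divide the test curve by each swimming control.

Evidence for the gap comes from a single chamber design, so also load fliC cells around a buffer plug. An immediate gap there points to loading and cannot be repulsion by serine.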